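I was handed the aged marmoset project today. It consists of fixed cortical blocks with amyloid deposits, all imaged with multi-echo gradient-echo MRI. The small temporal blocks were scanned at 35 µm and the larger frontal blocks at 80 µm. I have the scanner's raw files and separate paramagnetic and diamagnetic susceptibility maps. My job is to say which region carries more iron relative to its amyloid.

My first thought is to take a ratio, hoping that bigger voxels shrink both components equally. But that fails in fixed amyloid mouse cortex. There, going from 30 to 90 µm pushes DECOMPOSE-QSM's paramagnetic mean (PCS) up and its diamagnetic magnitude (|DCS|) down. A ratio would compound those shifts, and my frontal blocks could look iron-rich for no biological reason.

So I need both regions at 80 µm. I'll denoise the complex data, drop noisy late echoes and crop temporal k-space to 50, 65 and 80 µm without changing the field of view. Could I just average the existing maps? No, that skips the bias introduced during reconstruction. Each version needs its own unwrapping, background removal, per-echo inversion and decomposition, using kernels of constant physical size.

I don't know that marmoset deposits behave like mouse plaques. Plotting net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) against voxel size in vessel-free regions will show me. Before calling any remaining regional difference iron or amyloid, I'll request ferritin and amyloid stains.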